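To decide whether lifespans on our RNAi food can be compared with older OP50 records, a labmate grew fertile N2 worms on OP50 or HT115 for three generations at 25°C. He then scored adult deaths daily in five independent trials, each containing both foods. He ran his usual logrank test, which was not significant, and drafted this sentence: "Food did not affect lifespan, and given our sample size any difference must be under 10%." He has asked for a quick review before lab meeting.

The draft could dismiss a real difference of around 15% in mean lifespan, and its 10% limit has no basis. At 25°C, OP50 tends to bring more deaths before about day 10 than K-12-derived foods do, while the survivors live at least as long. Logrank weights all death times equally, so late deaths dilute or cancel the early gap. Neither its p-value nor a single hazard ratio can bound the difference in days.

He should add the early-weighted generalized Wilcoxon test in R:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = n2, rho = 1)`

Ideally this would have been the prespecified test. Now he must label it post hoc, keep logrank beside it and confirm it in a new trial with Wilcoxon declared beforehand.

The 10% claim should give way to the Kaplan-Meier mean difference with its confidence interval, plus each food's age at 75% mortality. He should also plot daily mortality on a log scale and look for early separation that recurs across trials. If confirmed, the benefit is reduced early mortality, which does not establish slower aging.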